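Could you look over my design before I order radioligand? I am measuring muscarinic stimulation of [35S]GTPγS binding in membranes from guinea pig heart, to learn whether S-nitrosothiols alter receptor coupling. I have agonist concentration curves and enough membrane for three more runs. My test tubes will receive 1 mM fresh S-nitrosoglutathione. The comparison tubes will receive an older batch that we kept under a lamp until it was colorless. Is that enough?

Not yet, because colorless does not mean inactive. In brain sections, the related donor S-nitrosocysteine can become strongly inhibitory after standing in light and air, nearly erasing muscarinic responses that it boosts when fresh. Whether your donor does this in heart membranes is unknown. Give the bleached batch its own arm, and compare agonist-minus-basal binding with untreated and pH-matched vehicle tubes for several receptors. Accept it as a control only if responses are unchanged. For specificity, seek reversal by 1 mM dithiothreitol during labeling and agreement with fresh S-nitrosocysteine.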